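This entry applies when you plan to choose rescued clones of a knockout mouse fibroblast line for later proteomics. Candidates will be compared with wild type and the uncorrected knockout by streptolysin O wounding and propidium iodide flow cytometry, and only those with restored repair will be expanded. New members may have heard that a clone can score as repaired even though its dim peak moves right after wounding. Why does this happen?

A valley gate passes every cell that admits too little dye to cross it. In all likelihood the shifted cells have resealed only partly. They might retain a few open pores, or alternatively suffer more pores at the outset and repair normally.

1. Test every line without toxin and at three or four doses within 50–300 ng/ml. A single gentle dose can make a failed rescue look successful.

2. Compare 1 and 5 minutes of repair, since the earlier stop may separate the lines better.

3. Include calcium-free tubes at a dose below saturation. Match wounding and untreated baselines, because a mismatch would confuse the ranking.

4. Overlay the histograms and apply both the valley gate and one at the upper limit of untreated cells. This effect is inconsistent across laboratories, so confirm it with our lines.

5. If shifted cells pass the valley gate, try the stricter one first. Retain it if it reliably exposes differences that were being missed.

6. Expand only the clones that track wild type across the doses under the settings you have verified.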